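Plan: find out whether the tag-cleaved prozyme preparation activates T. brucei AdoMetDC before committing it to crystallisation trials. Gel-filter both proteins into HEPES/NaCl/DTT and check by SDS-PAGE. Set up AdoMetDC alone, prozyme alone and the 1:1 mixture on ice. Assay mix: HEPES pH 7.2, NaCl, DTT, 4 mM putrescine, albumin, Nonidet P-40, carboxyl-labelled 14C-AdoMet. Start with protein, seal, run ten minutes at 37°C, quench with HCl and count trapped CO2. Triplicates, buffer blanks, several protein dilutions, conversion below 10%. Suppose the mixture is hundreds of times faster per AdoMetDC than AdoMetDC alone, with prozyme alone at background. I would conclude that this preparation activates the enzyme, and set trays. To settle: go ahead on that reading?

The size of the effect is the first thing I would check against the biology. T. brucei AdoMetDC is a very poor catalyst alone, and pairing with inactive prozyme raises its activity by roughly three orders of magnitude. A gain of hundreds is plausible, particularly as putrescine can stimulate the lone enzyme. Putrescine is present in every reaction, so it cannot itself explain the difference.

Could either rate fall outside the useful range? If the mixture converts just under 10 percent of the substrate, the same amount of lone enzyme would convert only a few hundredths of a percent, possibly close to the blank. That makes the exact ratio uncertain, but leaves the large increase intact, and the dilution series helps bring each rate into range. Low conversion limits substrate depletion and product inhibition. Both would tend to reduce the apparent activation anyway, as would a saturated CO2 trap.

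Slow association on ice, dissociation on dilution and warming during the ten-minute assay would also tend to understate the effect. Prozyme might simply protect dilute enzyme from sticking to the tube, but albumin and detergent already serve that purpose, making a several-hundredfold rescue unlikely.

A contaminating decarboxylase from the expression host could give real counts, but it should also appear with prozyme alone, which is at background. Buffer blanks cover spontaneous or acid-released label. The assay does not prove that every prozyme molecule is competent or that crystals will grow, but your conclusion claims neither, and gel filtration and SDS-PAGE address gross aggregation and degradation.

Given that result, I would conclude that this preparation activates AdoMetDC and set trays as planned. I am confident that the risk of an artefact producing such a large increase with these controls is low.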